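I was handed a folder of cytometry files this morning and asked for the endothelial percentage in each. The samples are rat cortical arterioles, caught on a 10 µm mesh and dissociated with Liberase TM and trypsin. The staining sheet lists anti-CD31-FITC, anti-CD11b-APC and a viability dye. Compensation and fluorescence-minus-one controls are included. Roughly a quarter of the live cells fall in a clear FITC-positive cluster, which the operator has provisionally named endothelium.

Before accepting that name, I need to know what carries the FITC. If it were Griffonia simplicifolia lectin, I would suspect smooth muscle, because in this kind of rat digest the lectin can bind muscle cells and miss endothelium. Not every lab finds that, so anyone using it should test it against CD31 in their own preparation.

Here the fluorophore is on an antibody to CD31, and the tubes contain no lectin. CD31 is the appropriate endothelial marker, so I can analyze the files normally.

I will apply compensation, exclude debris, doublets and dead cells, and place the positive boundaries using the fluorescence-minus-one controls. Then I will select CD31-positive, CD11b-negative events, which keeps microglia and perivascular macrophages out of the count. The endothelial percentage is 100 times that number divided by all live single cells.

I will use the same gating logic for every file and report each value as a share of the recovered cells. The operator's name for the cluster can stay.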